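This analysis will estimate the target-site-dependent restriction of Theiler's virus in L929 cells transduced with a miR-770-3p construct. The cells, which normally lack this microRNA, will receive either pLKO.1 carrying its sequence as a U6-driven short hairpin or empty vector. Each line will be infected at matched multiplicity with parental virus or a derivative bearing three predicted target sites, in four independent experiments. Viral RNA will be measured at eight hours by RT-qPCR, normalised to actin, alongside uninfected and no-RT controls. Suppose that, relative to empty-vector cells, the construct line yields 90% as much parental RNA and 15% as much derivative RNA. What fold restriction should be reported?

The construct can lower viral RNA in two ways: through the inserted sites, or through general effects of hairpin expression on the cells. The parental virus reports the general effect, at 0.90 of its empty-vector level, while the derivative reports both together, at 0.15. Because each virus is compared with itself in empty-vector cells, any intrinsic cost of carrying the insert cancels.

One concern is that a U6-driven hairpin may be processed differently from the natural precursor. A shifted 5′ end would alter the seed, and loading of the wrong strand could leave little functional miR-770-3p. To undermine the measurement, however, misprocessing would have to leave too little active guide to silence the target, and both viruses would then behave alike. A loss of 85% for the derivative against 10% for the parent shows that ample functional guide is made. A natural precursor might give a different magnitude, but the quantity sought is restriction in this transduced line.

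A second concern is that empty vector does not control for hairpin toxicity, interferon induction or a shift in actin. These would act on both viruses about equally, and the parental result shows that their combined effect is only around 10%, which the calculation removes. Residual inoculum RNA could also compress the difference, but after eight hours of productive replication in permissive L929 cells it should be a small share of the signal.

The derivative is reduced 1/0.15, or about 6.7-fold, and the parent 1/0.90, or about 1.1-fold. The target-site-dependent restriction to report is therefore 0.90/0.15, or sixfold, equivalent to a specific reduction of about 83% in viral RNA at eight hours. This ratio of ratios should be calculated within each of the four experiments and presented as a geometric mean with its confidence interval.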